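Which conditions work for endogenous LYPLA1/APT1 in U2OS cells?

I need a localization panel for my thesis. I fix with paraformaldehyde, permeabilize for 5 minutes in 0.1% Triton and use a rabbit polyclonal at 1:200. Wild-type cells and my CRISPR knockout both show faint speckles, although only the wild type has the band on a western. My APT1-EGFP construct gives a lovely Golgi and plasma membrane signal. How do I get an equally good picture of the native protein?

Swap the Triton step for denaturing retrieval: give the fixed cells 30 minutes in 5% SDS, 10 mM Tris base and 1 mM EDTA (pH 9.0), then 5 minutes at 95°C with the glass fully immersed. Triton probably leaves the epitope hidden, which would explain why your two lines look identical.

Beforehand, use 3% paraformaldehyde for 20 minutes at 37°C and a 10-minute quench in 50 mM ammonium chloride, each followed by three PBS washes. Afterward, let the plate cool, wash at least three times, and block overnight in 0.5% BSA. Primary and secondary each take 30 minutes at room temperature, followed by three washes.

Your picture will probably show mitochondria. The EGFP is about as big as APT1 and appears to cause the pattern you have been admiring. Co-stain with mouse antibodies against TOM20 or GM130, checking that both survive treatment.

Not every lab gets the same result, so put your knockout through both protocols and believe only what vanishes there. Also, weak cytosolic staining cannot exclude a soluble pool, which SDS might extract.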